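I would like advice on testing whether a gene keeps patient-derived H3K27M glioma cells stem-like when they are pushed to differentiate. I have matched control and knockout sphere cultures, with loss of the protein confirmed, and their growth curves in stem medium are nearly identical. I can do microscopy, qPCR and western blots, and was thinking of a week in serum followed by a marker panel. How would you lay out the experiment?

Plan on at least four to five weeks in serum, and make returning floating spheres your main measurement. After one week, both genotypes will probably just be flat. Controls may rebuild spheres only after two to three weeks of increased death, turning a slight difference into an all-or-none one.

1. Use cells that have never met serum, because acquired resistance takes roughly ten weeks to fade.
2. Put one million dissociated cells in each uncoated T25, since small wells may contain too few resistant cells. Use DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Run stem-medium cultures in parallel, as poor knockout growth there would suggest general unfitness.
3. Carry on when cells die. A reasonable, unoptimized routine is a half-medium change twice a week, with floating cells returned and no passaging.
4. Take weekly images and count at weeks four to five, choosing the day from a control pilot because some lines respond sooner.
5. Score ten random fields per flask in three independent experiments. Spheres per flask = mean spheres per field × flask area ÷ field area.
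6. Take RNA at baseline, day 3 and week 10. At week 10, harvest spheres and adherent cells separately, measuring the target protein, OLIG1 and FN1. Adherent controls can switch the target off, so pooling fractions or discarding the medium conceals the difference.
7. At weeks eight to ten, replate each fraction in both stem medium and serum, and track viability and spheres for about a month. Adherent controls may rebound quickly, and knockouts late or never.
8. Restore a guide-resistant gene copy to test specificity, accepting that rescue may be partial. Also repeat with 10 to 20 cultures grown from one to three cells each. Spheres in nearly all controls favor plasticity over a pre-existing subclone.

Support for this approach comes from very few lines, and it has not been compared with early limiting dilution. If your controls produce no spheres within a few months, treat the readout as uninformative.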